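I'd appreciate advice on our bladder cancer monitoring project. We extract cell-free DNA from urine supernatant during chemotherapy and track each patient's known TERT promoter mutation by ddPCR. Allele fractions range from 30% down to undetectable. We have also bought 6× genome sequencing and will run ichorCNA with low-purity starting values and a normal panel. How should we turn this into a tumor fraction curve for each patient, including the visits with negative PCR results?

Leave the negative visits open to any value, including tens of percent. Filling them in at twice the PCR detection limit assumes that TERT speaks for the whole tumor genome, and it may not.

1. Give most of your effort to finding the background. Sequence urine from healthy people outside your panel and from patients with independently established low burden, who may score higher. Even at your depth and settings, plasma estimates can flatten near 5%, though many datasets go much lower. Whether your urine samples flatten has to be measured.
2. Split the PCR-positive visits into quartiles of allele fraction and correlate the assays within each. A good overall correlation can conceal failure at the bottom.
3. Where ichorCNA stays level while allele fractions fall, mark the points as unquantifiable. Where it returns zero, note that tumor DNA remains possible.
4. Keep PCR-negative visits that clearly exceed background on the curve as possible misses. Look for the same chromosomal changes in the resected tumor and adjacent collections, and check the clinical course.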